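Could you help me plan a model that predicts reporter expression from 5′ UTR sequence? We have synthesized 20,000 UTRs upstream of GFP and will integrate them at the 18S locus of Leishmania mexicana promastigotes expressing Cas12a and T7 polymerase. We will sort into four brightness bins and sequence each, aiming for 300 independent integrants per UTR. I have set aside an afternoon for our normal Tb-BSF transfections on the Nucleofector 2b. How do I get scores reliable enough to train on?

Your scores will depend first on obtaining six million independent transfectants. A routine Tb-BSF cuvette gives only several thousand, so many UTRs would be missing or rest on a few founders. Deeper sequencing cannot repair that.

Keep the Cas12a cut and use the Lonza Basic Parasite Nucleofector kit, which adds roughly 20-fold. You need 20,000 × 300 ÷ (10⁸ cells × 1%) = 6 cuvettes, so order twelve.

1. Per cuvette, heat-sterilize 10 µg of linearized donor plus 10 µg of validated 18S crRNA template in 20 µL of water.
2. Wash 10⁸ cells in Tb-BSF, resuspend in 100 µL of kit reagent, add the DNA, and pulse once with X-001 in the kit's cuvette.
3. Recover in 20–50 mL. Select for the donor after six hours, maintaining Cas12a selection.
4. Subculture at 10⁷/mL, always carrying over six million viable transfectants.

The kit's advantage rests on one laboratory's experience, so pilot one cuvette. Plate limiting dilutions before appreciable growth, calculate efficiency as −ln(fraction of empty wells) ÷ input cells per well, and adjust the cuvette number. Repeat that measurement on the real pool, and sequence it against the plasmid library. Then sort, and train on the mean brightness estimated for each well-represented UTR.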